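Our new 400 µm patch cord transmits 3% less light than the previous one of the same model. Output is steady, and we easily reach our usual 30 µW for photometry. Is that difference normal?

Yes, that's normal. Cords of the same model commonly differ by several percent because of polish and connector alignment, and simply reconnecting one can shift the reading by that much. With steady output and 30 µW easily available, go ahead and use it.

Set the power at the tip for each excitation wavelength and note the new LED settings as your reference for spotting wear later. New cords can have more autofluorescence, so if the background is higher than you're used to, photobleach it overnight at high LED power before your next recording.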